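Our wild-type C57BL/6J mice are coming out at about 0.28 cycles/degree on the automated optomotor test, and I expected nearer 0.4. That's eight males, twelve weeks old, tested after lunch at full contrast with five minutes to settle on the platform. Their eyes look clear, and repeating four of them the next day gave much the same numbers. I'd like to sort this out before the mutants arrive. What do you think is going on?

My best bet is that the mice are fine and the scoring is conservative. The familiar 0.4 cycles/degree comes largely from human observers, and software can miss the small head movements near threshold or define the cutoff differently. A repeatable 0.28 fits that, so ask the manufacturer what wild types give with your settings.

The quickest check is to score three or four mice by eye at 0.25 to 0.45 cycles/degree in steps of 0.05, with someone blind to the stimulus calling the direction. If they're reliably right near 0.4, check the head marker, the response criterion, and whether trials spent grooming or walking count as failures.

If they also get 0.28, suspect the stimulus. Wrong screen dimensions or viewing distance will shift every threshold. At 0.1 cycles/degree, one cycle at screen center should span about 3.5 cm when viewed from 20 cm. Also confirm rotation at 12 degrees/second, normal screen brightness and no stray light. If the pattern recenters on the head, watch for bouts where mouse and stripes jerk in turn. Fast recentering can startle mice like a looming object and might lower scores, so if you see this, smooth the recentering until the bouts stop.

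Alertness comes third. Five minutes of settling is reasonable, but afternoon mice can be drowsy, so retest in the first few hours after lights on. If they remain low, try wild types from another source and have the retinas examined.

If the stimulus checks out and manual scores are normal, 0.28 is a usable baseline. Lock the settings and test the mutants interleaved with wild-type littermates.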